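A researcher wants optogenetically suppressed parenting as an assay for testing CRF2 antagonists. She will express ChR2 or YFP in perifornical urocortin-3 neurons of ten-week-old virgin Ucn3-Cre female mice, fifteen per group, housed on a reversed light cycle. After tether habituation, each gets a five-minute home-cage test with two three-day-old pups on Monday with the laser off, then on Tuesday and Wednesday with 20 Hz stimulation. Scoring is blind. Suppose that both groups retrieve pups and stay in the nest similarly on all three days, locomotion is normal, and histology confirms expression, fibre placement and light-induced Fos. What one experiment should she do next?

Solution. An antagonist can only be tested once stimulation produces a deficit to reverse, so the task is to find the likeliest removable cause of this null result. Failed targeting is improbable, because expression, fibre position and light-induced Fos are all confirmed. Fos does not prove urocortin-3 release, but 20 Hz is a reasonable rate for recruiting peptidergic neurons, and raising it risks spike failure without any evidence that drive was inadequate.

General testing conditions offer little explanation either. The reversed cycle allows testing in the active phase, the mice are habituated to the tether, and they move normally. Five minutes is short, but both groups retrieve within it, so there is behaviour available to suppress. Fifteen animals per group could miss a subtle change, although an effect that small would make a poor drug assay.

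What remains is the animals' history. Virgin describes their mating status, and they were new to pups only on Monday. On that day, each female encountered pups and retrieved them with the laser off. Pup contact promotes maternal responsiveness in virgin mice, and care that has been practised can become less dependent on the initial balance between approach and avoidance. Neurons that promote neglect might therefore block the onset of parenting yet fail to interrupt it once established. Every stimulated trial here came after that first experience, and the YFP group cannot expose the problem because it followed the same order. Five minutes is a brief exposure, so this is a plausible risk rather than a demonstrated cause.

She should run a fresh cohort of pup-naive ChR2 and YFP females with stimulation on during their very first encounter, keeping the other settings and blind scoring unchanged. Retrieval latency and nest time should be compared between groups in that session. I am only moderately confident that suppression will appear, but this is the most informative next experiment, and a positive result would give her a first-exposure assay for the CRF2 antagonists.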